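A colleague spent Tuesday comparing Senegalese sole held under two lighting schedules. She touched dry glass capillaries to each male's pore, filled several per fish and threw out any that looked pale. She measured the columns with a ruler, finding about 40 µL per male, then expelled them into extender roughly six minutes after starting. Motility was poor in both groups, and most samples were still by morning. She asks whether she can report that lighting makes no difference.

The six minutes in dry glass are what stand out. Stripped sole milt is hardly ever free of urine, whatever its colour, and urine appears to set sperm off by shifting osmolality and pH. Her samples were probably deteriorating while she sorted and measured them, which could hide a lighting effect. Discarding the pale capillaries also lost sperm without protecting the rest.

She should repeat the sampling on rested males with extender already in the collector. A 1 mL syringe holding 160 µL of modified Leibovitz at its tip suits a 40 µL yield and allows easier mixing than a capillary. If yields may be smaller, she should start with less. Every drop, pale ones included, goes into that liquid as it emerges. The rise in volume gives the yield, after which she can complete the four parts of extender to one of milt and cool the sample.

She should score promptly and again after storage at 4°C. Some samples will still die overnight, so she should report how many remain motile and how motile those are before drawing conclusions about lighting.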